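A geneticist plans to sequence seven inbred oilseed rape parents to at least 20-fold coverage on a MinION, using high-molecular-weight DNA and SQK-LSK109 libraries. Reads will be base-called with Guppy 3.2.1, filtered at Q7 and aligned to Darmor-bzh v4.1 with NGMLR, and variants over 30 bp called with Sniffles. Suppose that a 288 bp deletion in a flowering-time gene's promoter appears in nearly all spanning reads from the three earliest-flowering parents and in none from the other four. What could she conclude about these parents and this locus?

The telling detail is that nearly all spanning reads carry the deletion in three parents and none do in four. These nanopore reads have roughly 5–15% error, but mostly as substitutions and short indels, which would not repeatedly remove the same 288 bp. Oilseed rape's similar A and C subgenomes can confuse alignment, but long reads usually contain enough flanking differences to place them, and mixing the copies would tend to give mixed support. All seven parents also share the same pipeline and reference.

She can confidently conclude that the three earliest parents are homozygous for a real promoter deletion and that the other four carry the intact allele. Its position makes it a good candidate for earlier flowering through altered expression. Seven lines cannot establish cause, since any variant carried by exactly three has a 1 in 35 chance of matching the earliest three, even ignoring relatedness. The next step is to score it by flanking PCR in segregating progeny and test whether carriers flower earlier.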